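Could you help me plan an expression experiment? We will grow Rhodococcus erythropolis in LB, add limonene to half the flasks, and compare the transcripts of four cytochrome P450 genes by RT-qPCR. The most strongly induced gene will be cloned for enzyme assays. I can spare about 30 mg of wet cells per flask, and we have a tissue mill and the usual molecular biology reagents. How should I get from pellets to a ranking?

Your ranking depends first on getting RNA out of the cells, so digest them with lysozyme and leave the mill alone. Beating Rhodococcus with 1–3 mm steel beads rarely gives visible rRNA bands and could cost you most of your flasks.

Resuspend about 10 mg of wet cells in 100 µL of 40 mg/mL lysozyme, incubate at 37 °C for 1 h, and extract with the RNA Solo silica column kit. This nearly always gives visible 23S and 16S bands, and LB cultures generally need no SDS. Keep the column step, because lysozyme followed by TRIzol LS fails in at least one strain.

Since limonene is an extra substrate, first try pellets from three independent treated cultures, looking for enough RNA and 23S:16S ratios above 1. Check every later preparation on a gel too, treat with DNase, and include controls without reverse transcriptase. Transcript levels might shift during the warm hour, so carry closely ranked genes forward together.

Order the lysozyme and columns, and start the full comparison once those three pellets pass.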